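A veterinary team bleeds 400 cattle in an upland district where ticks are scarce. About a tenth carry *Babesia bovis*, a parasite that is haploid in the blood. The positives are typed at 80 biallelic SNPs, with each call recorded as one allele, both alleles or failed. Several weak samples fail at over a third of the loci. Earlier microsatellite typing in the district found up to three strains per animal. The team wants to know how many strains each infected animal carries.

**1. How should the team set up the estimate?**

They can fit THE REAL McCOIL's categorical method, which estimates strain numbers and allele frequencies jointly. The key choice is the ceiling, maxCOI. It should be the highest count that independent local typing credibly supports, here 3, with the starting value M0 no higher. They should also count infected, genotyped animals as their sample size. That is about 40, so patchy loci may miss the default requirement of 20 samples.

**2. Why not allow 20 strains and let the data decide?**

Homozygous calls do not reliably hold the estimate down. Where transmission is low, a single-strain sample with no heterozygous calls can land near a generous ceiling, especially if many calls are missing or show the minor allele. Most fits escape this, but an affected one has an inflated mean and misleading intervals. Poor allele frequency estimates or poor convergence may be responsible. The evidence is from malaria simulations in which the true maximum was known, so the benefit in cattle needs checking.

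**3. How should they check the answer?**

First, they list each animal's fractions of missing, heterozygous and homozygous minor-allele calls.

Second, they compare observed heterozygosity with that expected for m unrelated strains, which is the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. If p were 0.3 throughout, three strains would give 63%. An animal assigned three with almost no heterozygous calls is therefore suspect.

Third, they refit with other ceilings, such as 6 and 12, and other starting values, comparing all animals, including those assigned one strain. Jumps in homozygous samples are artifacts. However, if animals at the ceiling have enough heterozygosity for more strains, the ceiling must rise. Should the older typing prove unreliable, they report results under several ceilings.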